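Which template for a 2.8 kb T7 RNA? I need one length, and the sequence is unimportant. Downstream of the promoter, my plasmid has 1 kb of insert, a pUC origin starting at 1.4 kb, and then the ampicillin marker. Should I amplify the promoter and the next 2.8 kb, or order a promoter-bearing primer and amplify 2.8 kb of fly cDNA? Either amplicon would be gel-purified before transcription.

Best answer. People usually worry that leftover circular plasmid will give enormous transcripts, but your gel purification deals with that.

I would look instead at what is being used as padding. Even when the sequence means nothing to you, the enzyme still reads every base, and a map lists only the functions that somebody knew to label.

Your plasmid amplicon contains the whole pUC origin. That region can stop about half of passing T7 polymerases, although the figure can't be assumed for both orientations. A terminator-like sequence is probably responsible, and PCR would faithfully copy it. You could therefore start with a perfect DNA band and finish with two RNAs, the extra one somewhere around 1.4 to 2 kb.

Go with the fly cDNA, which keeps the origin out of the transcript. Regard your present plasmid as good for 1.4 kb at most, even if a terminator search comes back empty. Make sure that the new amplicon has just one T7 promoter, then transcribe a little, treat it with DNase and run a denaturing gel, in case the fly sequence contains a stop itself.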